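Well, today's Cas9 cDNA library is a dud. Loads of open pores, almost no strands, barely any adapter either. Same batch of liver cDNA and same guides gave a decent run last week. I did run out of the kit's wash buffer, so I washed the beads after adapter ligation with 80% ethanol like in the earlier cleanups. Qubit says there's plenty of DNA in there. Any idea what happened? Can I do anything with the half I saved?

The ethanol wash is almost certainly the cause. Sequencing adapters carry a motor protein that feeds DNA through the pore, and ethanol denatures it. The DNA survives, so Qubit looks fine while the pores sit empty. Earlier cleanups tolerate ethanol because the motor isn't there yet.

What you can do depends on when you set that half aside:

1. If it was before adapter ligation, it should be fine. Finish any remaining cutting and dA-tailing, ligate fresh adapter, and clean up with the proper buffer.
2. If it was after ligation but before the ethanol, keep it at 4°C and clean it up as soon as you have buffer.
3. If it is half of the finished library, I'd start again from the liver cDNA. The dead adapters are covalently attached and block new ones, and the same guides can't recut sites they have already split. If the material were irreplaceable, you could dephosphorylate it and cut with guides further inside the targets, at the cost of some sequence and yield.

For the repeat, borrow or order Short Fragment Buffer, which is available separately. Long Fragment Buffer depletes molecules below about 3 kb, so it could remove much of your cDNA. Wash twice with 250 µL, resuspending the beads each time, and elute in the kit's elution buffer without letting the pellet crack.

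Stop the run now if it's still going, because that flow cell should be reusable. Wash it, add storage buffer, keep it at 4°C, and check the pore count before reloading.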